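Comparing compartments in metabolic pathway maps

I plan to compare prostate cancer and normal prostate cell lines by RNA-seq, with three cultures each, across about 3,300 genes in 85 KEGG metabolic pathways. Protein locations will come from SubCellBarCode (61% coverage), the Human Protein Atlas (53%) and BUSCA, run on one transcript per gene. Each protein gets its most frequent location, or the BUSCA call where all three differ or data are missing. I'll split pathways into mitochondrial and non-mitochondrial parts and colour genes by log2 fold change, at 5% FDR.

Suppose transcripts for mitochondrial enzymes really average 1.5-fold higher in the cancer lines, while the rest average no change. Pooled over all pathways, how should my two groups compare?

A true 1.5-fold increase corresponds to a log2 fold change of about 0.58, so the question is how much of that separation survives the assignment of locations.

The main risk is misclassification. With experimental coverage of 61% and 53%, many calls will rest on BUSCA. Sequence prediction can miss mitochondrial proteins that lack a cleavable presequence, and using one transcript per gene overlooks alternative targeting. These errors mix the groups and shrink their difference. As a rough illustration, if 80% of the assigned mitochondrial group is truly mitochondrial and 5% of the other group is too, their means become about 0.47 and 0.03. Erasing the difference would require labels that are almost uninformative, or errors strongly tied to expression change. Neither is likely, because many mitochondrial metabolic enzymes have recognisable presequences and experimental support.

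Normalisation could also absorb some of the increase, since RNA-seq measures relative abundance. However, mitochondrial enzymes are a small minority of expressed genes, so standard scaling across the whole transcriptome should move the baseline only slightly. Any such shift affects both groups equally and leaves their difference intact.

With three cultures each, many individual 1.5-fold changes may miss the 5% FDR cutoff. That would leave the maps patchily coloured, but would hardly obscure an average over hundreds of genes, provided the pooled comparison includes all adequately expressed genes and counts each once.

The mitochondrial group should therefore sit clearly above the non-mitochondrial group, with a mean log2 fold change of roughly 0.4 to 0.55 against approximately zero. The gene-level distributions will overlap, and the measured gap will probably understate the true one modestly, but the planned comparison should recover the difference.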